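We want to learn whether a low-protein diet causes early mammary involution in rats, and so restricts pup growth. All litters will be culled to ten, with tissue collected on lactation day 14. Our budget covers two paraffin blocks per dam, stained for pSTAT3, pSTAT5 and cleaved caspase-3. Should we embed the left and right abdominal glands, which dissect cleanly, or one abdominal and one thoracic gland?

Best answer: Unequal suckling demand is the obvious concern, but culling every litter to ten takes care of differences in litter size.

What matters more is whether your two blocks repeat one location or cover two. When an outcome depends on several separately regulated sites, measuring one site twice improves precision there and leaves the others unseen. Matching abdominal sections could thus give you a convincing negative while the chest glands regress, and you would wrongly decide that the diet acts by another route.

For rats on this diet, that is only a suspicion. It comes from limited evidence in mutant mice, where thoracic #3 glands can involute although the routinely sampled #4 glands retain normal markers. The mechanism is unknown, so don't assume that the same region would be vulnerable in your animals.

Take your second option. Inspect every pair first and record teat use, then embed the same thoracic and abdominal positions, from the same side, in every dam. Score alveolar abundance and all three markers in both, comparing diets within each position. To see whether the regions respond differently, test whether the thoracic-minus-abdominal difference within dams changes with diet.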